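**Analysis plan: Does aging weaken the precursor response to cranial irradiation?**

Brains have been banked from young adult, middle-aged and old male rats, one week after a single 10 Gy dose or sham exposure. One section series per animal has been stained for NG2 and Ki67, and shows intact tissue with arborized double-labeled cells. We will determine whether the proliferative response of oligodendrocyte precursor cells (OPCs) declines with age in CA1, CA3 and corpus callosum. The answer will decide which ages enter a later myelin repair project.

**Rationale.** Cell identity must be settled before ages are compared. Dividing microglia can label for NG2 while remaining arborized, and no overt lesion is required. In young adults, their number is expected to rise about eightfold at this dose and interval. If that response varies with age, pooled NG2+/Ki67+ counts could create or conceal an apparent age effect in OPCs. Excluding Iba1+ cells is therefore the essential step.

**Procedure.**

1. We will stain a fresh series for Ki67, NG2 and Iba1 from every irradiated rat and age-matched sham. CD68 will not be substituted, because many microglia lack detectable labeling.
2. Each Ki67+ nucleus will be examined in confocal stacks spaced at about 0.5 µm. Labeling must surround it, since neighboring NG2+ processes often rest against microglia.
3. Iba1+ cells will be recorded as microglia or macrophages irrespective of NG2. NG2+/Iba1− cells will be recorded as presumptive OPCs, omitting vascular cells to remove pericytes.
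4. Additional sections will be stained for NG2, Iba1 and PDGFRα. Unless nearly all presumptive OPCs express PDGFRα, we will review staining and scoring before proceeding.
5. Both dividing populations will be expressed per cubic millimeter for each region, age and treatment.
6. Within each of these groups, we will measure c, the Iba1+ share of NG2+/Ki67+ cells, because no dependable standard value exists. Pooled fold changes will be multiplied by (1 − c_treated)/(1 − c_sham) to show the effect of exclusion.
7. The age-by-treatment interaction will be tested in each region on dividing presumptive OPC densities, with the rat as the unit. Only this analysis will guide the choice of ages.

**Limits.** Tissue that cannot be restained will be described as containing proliferating NG2+ cells that may include both OPCs and microglia. Even corrected counts will not demonstrate a larger OPC population or new oligodendrocytes, so the repair project must measure those separately.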